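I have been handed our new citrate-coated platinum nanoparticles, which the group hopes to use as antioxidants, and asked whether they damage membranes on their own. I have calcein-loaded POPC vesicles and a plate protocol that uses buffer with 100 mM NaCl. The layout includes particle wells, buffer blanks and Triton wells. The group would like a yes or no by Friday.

A quick yes could blame platinum for leakage that also needs salt. Citrate-stabilised gold behaves that way, and the salt-only blank stays flat throughout. I cannot assume platinum does, so I will test it.

I will run one vesicle batch with and without particles in both NaCl and sucrose, matching buffer, pH, dose and osmolarity. Each medium gets its own blank and Triton reading. Release only in NaCl means I report salt-dependent leakage. Release in both means added salt is not required.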